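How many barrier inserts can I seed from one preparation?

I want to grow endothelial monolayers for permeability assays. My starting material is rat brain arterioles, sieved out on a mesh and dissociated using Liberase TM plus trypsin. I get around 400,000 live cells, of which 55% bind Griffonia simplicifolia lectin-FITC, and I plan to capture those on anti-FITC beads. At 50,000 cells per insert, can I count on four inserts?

What stands out is that you are using this lectin on rat arterioles after Liberase TM and trypsin. It marks mouse brain endothelium, but in such digests it binds smooth muscle and spares CD31-positive cells. You would probably be seeding four inserts with muscle. Select by CD31 instead, and divide the recovered live count by 50,000, expecting about half as many inserts or fewer. Evidence is sparse and labs report differing results, so first co-stain an aliquot with lectin and anti-CD31-PE. Separate populations support this reading, whereas substantial overlap leaves lectin alone inconclusive.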